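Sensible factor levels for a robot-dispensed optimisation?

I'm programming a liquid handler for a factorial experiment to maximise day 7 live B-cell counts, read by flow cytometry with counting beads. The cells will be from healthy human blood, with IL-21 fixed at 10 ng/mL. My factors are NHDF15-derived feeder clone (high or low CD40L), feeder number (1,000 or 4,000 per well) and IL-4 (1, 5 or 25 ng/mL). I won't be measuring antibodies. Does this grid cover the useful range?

Set IL-4 to zero and remove it as a factor. It decreases the viability and yield of human blood B cells on these feeders with IL-21, and your lowest level, 1 ng/mL, is already enough to hurt viability. Your software would report an optimum, but it would be choosing among conditions that all carry the penalty.

The grid would also colour your view of the feeders. With IL-4 in every well, the low-CD40L clone gives better first-week survival and expansion, whereas viability is similar on the two clones without it. Likewise, raising low-CD40L feeders from 1,000 to 4,000 roughly doubles yield without IL-4, and the gain shrinks when it is present.

IL-4 earns its place when you need IgE, in which case you would start at 0.1–1 ng/mL on the low clone for a day 8 readout. For your goal, program just the four combinations of clone and density, with 1,000 B cells per well and IL-21 alone. Refresh half the medium and the IL-21 on days 3 and 5, and spend the freed wells on more donors.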